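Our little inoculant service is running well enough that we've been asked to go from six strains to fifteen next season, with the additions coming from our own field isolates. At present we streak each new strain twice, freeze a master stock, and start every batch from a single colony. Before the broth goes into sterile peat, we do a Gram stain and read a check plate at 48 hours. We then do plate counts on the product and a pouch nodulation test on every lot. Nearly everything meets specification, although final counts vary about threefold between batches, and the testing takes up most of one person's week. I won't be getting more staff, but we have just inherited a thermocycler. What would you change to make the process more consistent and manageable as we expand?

I'd replace single-colony starts with tested frozen seed lots, which avoids picking variants and moves most testing upfront.

1. Purify new isolates by dilution plating, since slime hides contaminants, then confirm identity by recA sequencing and effectiveness on plants. If two colony types persist, suspect two organisms stuck together. Vortex a colony at maximum speed for five minutes in buffer with dilute sodium deoxycholate, replate and check that each breeds true.
2. Freeze about 50 single-use vials per strain at minus 80 °C, testing each seed lot for purity and nodulation.
3. Standardise inoculum (about 1%), harvest density, peat moisture and curing time. If counts still vary, count the broth too to locate the cause.
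4. Match each broth to its master by BOX-PCR. Keep Gram stains and product counts, and hold check plates for seven days to catch slow contaminants.
5. Once fingerprints and pouches agree over several batches, pouch test only every fifth lot, if regulations allow. That should save the most time.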